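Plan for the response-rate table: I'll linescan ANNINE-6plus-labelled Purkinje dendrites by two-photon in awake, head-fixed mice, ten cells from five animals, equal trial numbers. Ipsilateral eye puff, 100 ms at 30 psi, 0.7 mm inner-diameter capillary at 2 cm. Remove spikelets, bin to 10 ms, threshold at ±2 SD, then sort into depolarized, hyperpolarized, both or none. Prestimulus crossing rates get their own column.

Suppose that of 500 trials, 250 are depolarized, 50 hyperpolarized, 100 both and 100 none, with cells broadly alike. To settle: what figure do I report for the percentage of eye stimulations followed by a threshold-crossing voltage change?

Report 80%, or 400 of 500 stimulations. The categories are mutually exclusive, so the total is 50% depolarized only, plus 10% hyperpolarized only, plus 20% both. The remaining 20% had no crossing. With equal trial numbers, the pooled figure also equals the mean across the ten cells.

Some crossings will be noise. For independent Gaussian bins, ±2 SD is exceeded about 4.6% of the time, giving roughly a 37% chance of at least one crossing in 100 ms. That would matter for estimating how many responses the puff caused. This entry only counts stimulations followed by a crossing, and the prestimulus column already supplies the background for comparison, so I subtract nothing.

The table entry will read: "Eye stimulation was followed by a threshold-crossing voltage change in 80% of trials (400/500; ten cells, five mice)." The four categories and the prestimulus rate go alongside it, with the threshold, bin width and window length in the legend.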